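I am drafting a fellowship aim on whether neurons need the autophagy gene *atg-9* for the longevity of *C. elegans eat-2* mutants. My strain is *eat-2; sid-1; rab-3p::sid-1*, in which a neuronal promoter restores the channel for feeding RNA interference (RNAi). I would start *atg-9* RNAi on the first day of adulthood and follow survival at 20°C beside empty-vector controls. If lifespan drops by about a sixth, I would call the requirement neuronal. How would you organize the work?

Put a tissue check first. In this background, *rab-3p::sid-1* also makes the intestine respond to RNAi, and silencing autophagy there cuts *eat-2* lifespan by about 10–20%, enough to cover your supposed drop.

Hatch your strain, its unrescued parent and an RNAi-competent strain on RNAi against the gut gene *elt-2*, each with empty-vector controls. Compare growth. Repair the RNAi if the competent worms grow normally, and replace the background if the parent is stunted. If your strain is stunted while the parent is spared, knockdown reaches the gut.

If only the competent worms respond, try measuring gut-reporter silencing at your assay ages against the parent, with age-matched autofluorescence controls. The parent already silences gut green fluorescent protein, so you need enough remaining signal to see a further loss.

Also confirm that *atg-9* RNAi spares the parent's lifespan, and test it in an intestinal RNAi strain.

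"If it leaks, can I count on a different neuronal promoter? What if that fails too?"

No, swapping promoters is not a proven cure. Try it, but put the new line through the same checks. If it fails, write the aim around a requirement in neurons, intestine or both.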